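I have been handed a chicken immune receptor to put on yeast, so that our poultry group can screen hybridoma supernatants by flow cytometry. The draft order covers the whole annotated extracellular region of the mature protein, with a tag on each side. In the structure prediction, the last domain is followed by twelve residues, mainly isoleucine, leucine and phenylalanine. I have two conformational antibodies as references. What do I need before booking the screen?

I need a second construct without those twelve residues. The annotation only tells me what lies outside the membrane. A hydrophobic tail, like a leftover signal peptide, could dim both tags and nearly erase conformational binding, making good supernatants look negative. That evidence comes from one mammalian protein, so I will test it here. Preserving structural cysteines and needed epitopes, I will compare both versions in three independent inductions, divide each tag and antibody geometric mean by the trimmed value, and screen with whichever displays and binds best.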